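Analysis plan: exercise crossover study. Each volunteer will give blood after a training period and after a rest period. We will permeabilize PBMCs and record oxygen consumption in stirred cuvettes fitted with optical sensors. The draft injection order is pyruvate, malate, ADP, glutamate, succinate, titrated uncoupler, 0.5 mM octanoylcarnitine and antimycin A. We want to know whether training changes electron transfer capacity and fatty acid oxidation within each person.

Octanoylcarnitine enters after uncoupling, when it can lower PBMC respiration, whichever sensor records it. The final plateau could therefore underestimate capacity, so we will split each sample.

One cuvette will omit octanoylcarnitine, and its peak uncoupled flux minus antimycin-resistant flux will define electron transfer capacity. The other will stay coupled and receive ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. Its final flux minus its low-malate flux will define fatty acid oxidation. Because evidence for the inhibition is limited, a pilot will compare late octanoylcarnitine with vehicle.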